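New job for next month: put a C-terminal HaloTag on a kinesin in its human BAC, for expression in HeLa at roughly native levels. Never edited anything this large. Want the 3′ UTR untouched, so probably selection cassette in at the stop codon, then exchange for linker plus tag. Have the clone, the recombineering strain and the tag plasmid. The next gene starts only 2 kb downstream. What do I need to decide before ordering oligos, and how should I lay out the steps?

Your plan is sound, and a scarless tag shouldn't disturb the neighbour. First confirm the isoform's stop codon, adequate upstream sequence, and that this kinesin tolerates C-terminal tagging (kinesin-14 motors sit at that end). Choose a flexible linker of 10 to 15 residues, and plan a mammalian marker in the backbone for stable lines. If the neighbour is intact, consider whether extra copies matter.

Use the same 50-base arms, immediately flanking the stop codon, for both steps. Insert galK or rpsL-neo, whichever suits your strain, restreak and verify. For rpsL-neo, order primers for both orientations and keep whichever gives a stable BAC, since direction can matter in E. coli at some loci. Then exchange the cassette for linker, HaloTag and stop, in frame with the kinesin, with a no-DNA control. Keep heat-inducible strains at 32°C or below.

Sequence the insert and junctions, compare digests with the parent, and pipette with wide-bore tips. Finally, pick HeLa clones by blotting against endogenous kinesin.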